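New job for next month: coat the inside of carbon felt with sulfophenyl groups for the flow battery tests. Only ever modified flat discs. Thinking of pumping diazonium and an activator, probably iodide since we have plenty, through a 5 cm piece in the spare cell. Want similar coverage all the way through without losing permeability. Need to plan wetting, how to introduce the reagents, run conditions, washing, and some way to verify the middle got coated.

I'd fill the felt quickly with cold, freshly mixed reagents and let them react in place, because slow continuous pumping favours the inlet. Iodide is reasonable, but try these starting conditions on an offcut.

1. Wet the felt with 50% isopropanol, then displace it thoroughly with degassed water. Fit it snugly to prevent bypass and record the pressure drop.

2. Diazotise 10 mM sulfanilic acid in 0.1 M HCl with one equivalent of sodium nitrite on ice for 20 minutes. Destroy leftover nitrite with sulfamic acid, since it oxidises iodide. Never let the diazonium dry, as the solid can explode.

3. Mix equally with 10 mM KI at a tee just before the cell. Pump three pore volumes upwards within a minute, then rest for 15 minutes with the outlet open to vent nitrogen. Repeat four times, alternating the inlet end.

4. Wash with water, dilute thiosulfate, ethanol if the cell tolerates it, and plenty more water. Clear any bubbles before rechecking the pressure drop, as gas is likelier to block pores than the film.

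5. Section a sacrificial piece and compare sulfur by XPS or EDS at the inlet, middle and outlet, including the core. Wash these with ascorbate instead of thiosulfate, and include an undiazotised control.

If the centre is lean, fill faster and colder. If coverage is low everywhere, try more fills with shorter rests, since iodine builds up in standing solution and can trap the aryl radicals. How much that matters in felt is uncertain, so compare sulfur on two offcuts at equal total time. Failing that, try ascorbic acid or electrografting.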